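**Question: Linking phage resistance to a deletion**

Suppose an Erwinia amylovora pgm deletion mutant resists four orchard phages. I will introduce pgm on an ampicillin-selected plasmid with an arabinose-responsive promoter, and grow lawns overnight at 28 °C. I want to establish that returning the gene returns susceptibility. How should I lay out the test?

**Best answer**

Your gene's activity arrives with a helper substance, and any helper missing from the control has its effects counted as the agent's. Lipid-protein disks used to deliver a signal to blood progenitors, for instance, increase cell numbers even when empty, for unknown reasons.

Your helper is arabinose, so simply comparing induced and uninduced lawns could overstate complementation.

Arabinose alone restores infection of this mutant by some phages, although pathway maps offer no obvious bypass and measured exopolysaccharide doesn't recover. Titer all four phages on wild type, empty-vector mutant and complemented mutant, each with and without 0.2% arabinose. Read the induced empty-vector lawn first. Where it stays resistant and the complemented lawn becomes sensitive, credit pgm. Where both become equally sensitive, repeat with a non-sugar inducer.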